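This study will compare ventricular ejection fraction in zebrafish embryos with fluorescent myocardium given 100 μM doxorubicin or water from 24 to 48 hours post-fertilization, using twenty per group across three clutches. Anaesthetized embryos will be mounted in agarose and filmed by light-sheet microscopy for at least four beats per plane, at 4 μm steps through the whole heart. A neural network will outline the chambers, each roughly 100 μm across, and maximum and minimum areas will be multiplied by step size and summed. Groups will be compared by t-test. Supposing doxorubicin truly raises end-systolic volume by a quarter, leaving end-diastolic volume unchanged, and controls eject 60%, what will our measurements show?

We should measure an ejection fraction of **about 50% in treated embryos against 60% in controls**, and the difference will probably be statistically significant.

A control ventricle that ejects 60% retains 40% of its end-diastolic volume. Raising that residual volume by a quarter brings it to 50%. With filling unchanged, ejection fraction falls by ten percentage points and stroke volume falls by one sixth.

Could 4 μm steps be too coarse to show this? They would be if the chamber's outline changed greatly between sections, but a ventricle 100 μm across is sampled about 25 times, and still roughly 18 times when contracted. Summing that many areas approximates a smooth chamber's volume to within roughly a percent or two, with the error concentrated in the small end slices. That is far below a 25% change in end-systolic volume, and both groups are sampled alike. Finer steps would lengthen imaging without changing the answer. Four beats per plane provide repeated views of both the relaxed and contracted states.

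Detection will depend mainly on variation between embryos. If the standard deviation of ejection fraction is roughly 8 to 10 points, an assumption we can check in the data, twenty per group gives a standard error for the difference of about 2.5 to 3.2 points. The expected drop is then three to four standard errors, giving roughly 85 to 97% power in a two-sided test at the 5% level.

We will report the difference with its confidence interval alongside both volumes. A larger end-systolic volume, unchanged end-diastolic volume and ejection fraction about ten points lower will be read as impaired ventricular systolic function after doxorubicin.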